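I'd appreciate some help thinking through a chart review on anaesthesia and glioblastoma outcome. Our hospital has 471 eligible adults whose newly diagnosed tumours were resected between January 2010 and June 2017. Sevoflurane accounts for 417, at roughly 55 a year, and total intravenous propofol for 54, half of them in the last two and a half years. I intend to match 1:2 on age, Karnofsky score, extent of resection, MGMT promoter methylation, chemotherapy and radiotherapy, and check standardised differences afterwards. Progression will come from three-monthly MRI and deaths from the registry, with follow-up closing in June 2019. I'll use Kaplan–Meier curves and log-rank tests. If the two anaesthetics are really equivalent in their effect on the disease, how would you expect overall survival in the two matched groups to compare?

Your matching covers the main prognostic factors but not year of surgery, so I would check whether improving care could favour propofol. Half the propofol cases fall in the last two and a half years, but so do about a third of the sevoflurane cases, an excess of only about 17 percentage points. Radiotherapy with temozolomide was standard throughout. Even if later patients had a generous 20% lower hazard of death, the imbalance would produce a hazard ratio of roughly 0.96, worth two or three weeks of median survival.

That is small beside sampling error. With 54 and 108 patients and perhaps 130–140 deaths, the 95% interval around a hazard ratio of 1 would run from roughly 0.7 to 1.4. Everyone also has at least two years of potential follow-up, so the later cases will be mature enough.

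I would expect similar overall survival, with largely overlapping curves, medians of roughly 14–18 months that may differ by a few months by chance, and most likely a non-significant log-rank test.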